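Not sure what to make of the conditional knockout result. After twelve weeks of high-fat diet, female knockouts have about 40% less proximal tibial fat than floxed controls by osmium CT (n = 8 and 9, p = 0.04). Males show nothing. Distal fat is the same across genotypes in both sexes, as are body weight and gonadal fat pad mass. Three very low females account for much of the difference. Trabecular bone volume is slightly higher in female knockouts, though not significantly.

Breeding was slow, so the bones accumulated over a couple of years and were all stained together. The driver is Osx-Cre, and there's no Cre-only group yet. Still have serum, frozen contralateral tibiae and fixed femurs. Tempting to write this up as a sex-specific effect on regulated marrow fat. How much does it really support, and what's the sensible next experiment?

Not much yet. Long-stored tibiae can rupture proximally and lose marrow while distal fat stays normal, which could explain my three low females. I also can't claim sex specificity without a genotype-by-sex interaction, and Osx-Cre itself affects bone. My order would be:

1. Review every bone's cross-sections blind for a split proximal cortex. Storage isn't a proven cause, so tally ruptures by storage time, shipping, genotype and sex. Check the three low females for ethanol exposure, shared litter and poor staining too.
2. Test the interaction in intact bones, accounting for litter and collection date, without dropping animals just for being low.
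3. Count adipocytes blind in the fixed femurs, since their outlines survive lipid loss, and run Adipoq and Fabp4 qPCR on the frozen tibiae. Normal results in those three would point toward artifact.
4. If it holds, run a fresh cohort of both sexes with Cre-only controls and prompt processing, powered for less than 40%, and confirm deletion.

With breeding this slow, I should start those crosses now and save the serum.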